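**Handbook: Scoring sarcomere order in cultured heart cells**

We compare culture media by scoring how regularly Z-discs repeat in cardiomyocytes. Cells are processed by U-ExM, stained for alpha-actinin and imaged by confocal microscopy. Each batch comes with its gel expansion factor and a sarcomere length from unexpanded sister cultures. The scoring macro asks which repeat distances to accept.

1. Treat native length × gel factor as provisional, because structures expand unequally. *Trypanosoma brucei* corset spacing reaches about 300 nm, apparently sixfold, while gel, cell length and axonemes suggest about 4.7-fold. Sarcomeres need their own measurement.
2. Fourier-transform about ten flat patches, searching 0.8–2 times the predicted period to catch displaced peaks.
3. Reconstruct images with and without the strongest band to confirm that it carries the striations.
4. Accept the measured mean plus enough margin for patch variation, so genuine repeats survive.
5. Record measured/native spacing alongside the gel factor, since they may differ.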